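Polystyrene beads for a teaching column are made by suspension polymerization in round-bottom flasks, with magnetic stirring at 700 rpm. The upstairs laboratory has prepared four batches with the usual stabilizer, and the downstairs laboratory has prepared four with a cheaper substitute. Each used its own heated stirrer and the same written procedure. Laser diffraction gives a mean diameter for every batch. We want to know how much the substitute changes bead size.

Each bead begins as a droplet broken off by stirring. Suppose diameter varies roughly inversely with delivered agitation, which equals the setting N times an unknown instrument factor k. With F representing the formulation:

d ≈ F/(kN)

log d = log F − log k − log N + batch error

Subtracting the laboratories' averages cancels N, leaving:

observed difference = log(F₂/F₁) − log(k₂/k₁) + averaged error

Replication shrinks only the last term. The instrument term survives, and it can shift diameter by about a third. Arguing that the speeds cannot differ so much does not remove it, because k may also reflect magnetic coupling and plate design. Evidence on its size is thin, so it must be measured locally.

To cancel k, compare stabilizers on the same instrument. Make three independent batches of each on each stirrer, with matching flasks and bars, and fit:

log(batch mean diameter) = stabilizer + stirrer + interaction

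Check that the stabilizer effect appears within both stirrers, reporting it separately if its magnitude differs. The existing batches measure only the two changes combined.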